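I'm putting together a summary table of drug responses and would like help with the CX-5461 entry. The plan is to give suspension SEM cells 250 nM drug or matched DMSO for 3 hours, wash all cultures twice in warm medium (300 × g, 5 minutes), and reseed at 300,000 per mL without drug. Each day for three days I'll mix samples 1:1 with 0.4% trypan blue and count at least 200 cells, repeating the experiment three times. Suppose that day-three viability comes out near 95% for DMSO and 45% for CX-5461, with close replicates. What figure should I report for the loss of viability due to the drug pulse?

If this entry turned out to be misleading despite healthy controls and close replicates, the likeliest reason would be the denominator. Trypan blue scores only the cells still present. Dead cells can fragment and drop out of the count while survivors divide, and early apoptotic cells still exclude the dye. Your 45% is therefore the fraction of countable cells with intact membranes on day three, and it needn't equal the fraction of starting cells that survived. That would matter if you labelled the entry as cells killed or clonogenic survival, but it doesn't undermine a viability figure. The drug may also suppress growth considerably, which your daily live-cell concentrations will show separately.

The other step the DMSO control can't fully check is the wash, since a 300 × g spin could preferentially lose dying cells from the treated culture. For that to distort the result, a substantial share would have to be dead or fragmenting by three hours. Death following the nucleolar stress and DNA damage caused by CX-5461 should mostly develop much later, and you count directly from the cultures without another spin, so I would expect little bias.

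Residual drug is also unlikely to matter. If each wash dilutes it by roughly 50-fold or more, two washes leave about 0.1 nM at most, before the further dilution at reseeding. Any drug retained within the cells is part of the effect of the pulse.

Report a loss of viability of 50 percentage points, from 95% with DMSO to 45% with drug. A suitable entry is "CX-5461, 250 nM for 3 hours followed by washout, SEM cells: day-three trypan blue viability 45% versus 95% for DMSO, three experiments." If your table normalizes to vehicle, use 47% of control viability, which is a 53% relative reduction, and state that convention in the column heading.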